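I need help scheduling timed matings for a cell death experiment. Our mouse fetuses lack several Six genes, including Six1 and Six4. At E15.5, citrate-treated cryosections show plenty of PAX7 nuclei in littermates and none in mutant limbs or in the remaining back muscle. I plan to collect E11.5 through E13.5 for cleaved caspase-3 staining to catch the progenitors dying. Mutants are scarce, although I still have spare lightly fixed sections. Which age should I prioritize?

Use the spare sections before choosing an age. Your schedule assumes that progenitors are gone by E15.5, but SIX proteins help drive Pax7. Surviving cells could be too faint for a stain that works in littermates, and you could spend your mutants looking days too early.

1. Select adjacent mutant sections with myosin-positive back muscle. Limbs cannot test sensitivity, since they lack muscle without Six1 and Six4.
2. Compare three treatments, each with a no-primary control. Give one set pH 6 citrate at 95°C for 15 minutes and 20 minutes of cooling. Give another acetone at −20°C for 10 minutes and 10 minutes of air-drying. Give the third both. Support for acetone is limited, so this comparison matters.
3. Block and stain, then adopt for both genotypes the treatment giving the clearest specific nuclear signal in mutants.
4. Check MYOD and myogenin, since progenitors may have differentiated.

If PAX7 cells appear, extend your collections toward birth. If none appear, confirm detection in younger mutants before treating E15.5 as your upper limit.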